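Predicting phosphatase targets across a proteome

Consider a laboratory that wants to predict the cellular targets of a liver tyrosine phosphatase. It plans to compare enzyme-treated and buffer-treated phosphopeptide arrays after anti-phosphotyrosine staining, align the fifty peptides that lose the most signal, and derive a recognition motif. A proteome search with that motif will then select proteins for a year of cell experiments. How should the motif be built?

All fifty peptides would be selected by antibody binding, with no product ever measured. The motif could thus encode peptides the enzyme never dephosphorylated, and every prediction would inherit the error. Even an inactive phosphatase may give array hits, although evidence for this is limited.

Begin with duplicate slides for buffer, enzyme and an equal concentration of catalytic mutant, judged by one threshold. Treat reproducible hits unique to active enzyme as candidates, and assay their soluble forms by HPLC or phosphate release. Build the motif from the peptides that yield product.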